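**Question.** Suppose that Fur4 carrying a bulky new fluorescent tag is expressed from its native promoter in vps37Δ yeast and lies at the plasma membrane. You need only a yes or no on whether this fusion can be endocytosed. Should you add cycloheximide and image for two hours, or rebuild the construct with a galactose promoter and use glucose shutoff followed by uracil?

**Model answer.** The first option follows protein traffic under a general inhibitor, which is risky whenever the answer depends on a step that the inhibitor also disturbs. Cycloheximide does prevent detectable return of Fur4 to the surface in vps37Δ, so it would spoil a recycling assay.

That block may well operate on this fusion. However, it acts on molecules that have already entered the cell, and entry is all that is being asked about. Holding them inside can neither conceal entry nor move a fusion that is unable to enter.

Use cycloheximide and save the cloning. A shift of fluorescence from the rim to internal compartments means yes.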